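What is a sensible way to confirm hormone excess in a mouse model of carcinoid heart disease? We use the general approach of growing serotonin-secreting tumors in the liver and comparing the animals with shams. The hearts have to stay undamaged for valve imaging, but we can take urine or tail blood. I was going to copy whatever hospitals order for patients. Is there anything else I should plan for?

Plan to measure urinary serotonin directly. Hospitals use its metabolite 5-HIAA, which can look almost normal in mice that already have right-sided valve disease, even when urinary serotonin is up severalfold. Tail blood can miss the excess too, probably because the lungs remove serotonin first, and a needle in the right ventricle endangers your valves.

House each mouse in its own metabolic cage for its last 24 hours and freeze the urine promptly. Later, thaw it, spin it (2,000 × g, ten minutes, 4°C), and adjust it to pH 2–3. Measure unconjugated serotonin on a C18 column with electrochemical detection, using 50–5,000 nM standards, once you know you can quantify the traces in sham urine. Get creatinine from that sample too.

The number to compare with your concurrent shams is ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. It should climb with tricuspid and pulmonary valve volume while the left valves stay normal.

The evidence is thin and other labs' experience is mixed, so try both analytes on a few animals before committing.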